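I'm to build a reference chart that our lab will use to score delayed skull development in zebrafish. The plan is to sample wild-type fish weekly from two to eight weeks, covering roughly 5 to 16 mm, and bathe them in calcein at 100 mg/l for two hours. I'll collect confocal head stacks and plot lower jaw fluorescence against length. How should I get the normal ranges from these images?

I should check for skin labeling from about four weeks onward before fitting any curve. Breeding tubercles appear around then, at 7.5–9 mm, and calcein stains their caps. Their arrival could enter my chart as a burst of ossification, and a mutant with fewer tubercles could later be scored as having delayed bone.

Ordinary outlines are fine for larvae that haven't formed them. For each older age, I'll view a few stained fish from below and sideways at my bone settings. Where superficial discs or rows glow, I'll compare values with and without them. Where none do, I'll restain two weeks later before dropping the mask. Adult patches go dark and stain again after 7–14 days, but the timing in juveniles hasn't been worked out.

If the caps matter, I'll first try removing them by depth. I'll image from skin into bone at fixed settings, place the boundary in each stack using orthogonal views, and mask the epidermis before projecting. Then I'll build the normal ranges from background-subtracted mean intensity in the same landmark-defined bone region at every size.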